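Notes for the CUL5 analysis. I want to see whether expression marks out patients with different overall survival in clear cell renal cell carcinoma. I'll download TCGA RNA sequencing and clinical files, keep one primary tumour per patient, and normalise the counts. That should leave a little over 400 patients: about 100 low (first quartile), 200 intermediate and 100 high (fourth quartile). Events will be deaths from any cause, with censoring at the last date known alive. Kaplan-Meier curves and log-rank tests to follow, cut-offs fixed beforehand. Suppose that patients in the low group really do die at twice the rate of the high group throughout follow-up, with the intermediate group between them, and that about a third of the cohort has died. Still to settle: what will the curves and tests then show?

The information in a survival comparison depends mainly on the number of deaths. A third of about 400 patients gives roughly 135. With similar follow-up and relative hazards of 2, about 1.4 and 1, there should be roughly 43 deaths in the low group, 66 in the intermediate group and 25 in the high group.

The first concern is whether that is enough. The extreme quartiles contribute about 68 deaths, giving a standard error for the log hazard ratio of approximately 0.25. A twofold hazard corresponds to 0.69, or about 2.8 standard errors, so power is roughly 80% at a two-sided 5% level. A miss is possible but is not the expected result. Because the cut-offs are fixed beforehand, there is no inflation from searching for the best split.

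A second concern is censoring. Follow-up in TCGA is uneven, which will make the tails noisy, but erasing a twofold difference would require loss to follow-up strongly related to both prognosis and expression. Nothing here suggests that. Deaths from other causes need no further allowance, since the stated ratio already applies to overall mortality.

Finally, low CUL5 might accompany advanced stage or grade. That could explain some or all of the association, but it would not remove the separation in unadjusted curves. It matters only for a claim of independent prognostic value, which would need an adjusted Cox model.

The curves should therefore fan out in order, with the low group falling fastest and the high group slowest. When high-group survival is 75%, intermediate survival should be about 67% and low-group survival about 56%. The low-versus-high test will probably be significant, typically near p = 0.005, with a hazard ratio near 2 and a rough 95% interval of 1.2 to 3.3. The three-group test should usually be significant too, typically around p = 0.01–0.02, while comparisons between adjacent groups will often fall short.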